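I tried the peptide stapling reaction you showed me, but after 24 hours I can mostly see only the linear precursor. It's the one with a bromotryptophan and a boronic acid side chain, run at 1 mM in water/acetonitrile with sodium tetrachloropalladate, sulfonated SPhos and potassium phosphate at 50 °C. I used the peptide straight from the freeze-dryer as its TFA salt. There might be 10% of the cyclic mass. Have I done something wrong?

Probably nothing major. My first suspect is TFA consuming the base, which happens easily at 1 mM. Check the pH of an aliquot, then work through these:

1. If it's below 8, add degassed potassium phosphate to reach 8.5 to 9. Next time, neutralise the peptide first and use 20 to 50 mM phosphate.
2. If the pH is fine, suspect oxygen. Degas thoroughly and add fresh palladium, premixed with 2.5 equivalents of ligand under nitrogen.
3. The peptide may be binding palladium, especially through histidine or methionine, so try 50 to 100 mol%.

Your batch is probably recoverable, provided the linear peak retains its boron (loss lowers the mass by 44 Da). Recheck after two hours, and if it's still slow, try 80 °C or sSPhos Pd G2.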